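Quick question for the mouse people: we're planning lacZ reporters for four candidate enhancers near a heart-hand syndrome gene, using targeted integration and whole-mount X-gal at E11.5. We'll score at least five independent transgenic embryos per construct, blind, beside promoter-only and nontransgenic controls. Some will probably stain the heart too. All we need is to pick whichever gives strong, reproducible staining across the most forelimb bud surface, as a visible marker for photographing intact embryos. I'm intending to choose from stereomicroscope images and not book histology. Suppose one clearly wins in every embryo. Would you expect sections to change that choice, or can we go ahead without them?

A blue limb bud can mean several different things. The stain may lie in ectoderm, in the mesenchyme beneath it, or in both, and a stereomicroscope does not reliably separate these. That would matter if you were claiming that an enhancer reproduces the gene's expression, or using it to drive Cre in a particular tissue. But would it change a photograph? Either layer can make the bud look blue from outside, and that appearance is the property you are selecting for.

Depth also affects staining, since reagents reach superficial cells more readily than deep ones. An E11.5 forelimb bud is small and exposed, however, and the eventual marker will be developed by the same whole-mount method. Any expression that stays invisible under those conditions is of no use to you, even if sections could reveal it.

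Could heart staining be mistaken for limb staining? The two structures lie close together and can overlap in a single view. The bud projects from the body wall, though, so turning the embryo during ordinary scoring separates them. You have not asked for a marker exclusive to the limb, so a blue heart does not disqualify a candidate.

What about differences between embryos carrying the same construct? Targeted integration largely removes position effects, while at least five independent embryos, scored blind, guard against choosing one lucky specimen. Littermates vary somewhat in stage, which could reorder two close candidates, but that is an unlikely explanation for a clear win in every embryo. The promoter-only and nontransgenic controls cover the other sources of blue, namely vector background and endogenous galactosidase activity.

That leaves the most surprising thing histology could plausibly show, which is that the winner stains only a thin outer layer while a rival stains more cells internally. You would still pick the winner, because it visibly covers more of the intact bud.

I would not expect sections to change your choice. Pick the construct from the stereomicroscope images and go ahead without booking histology.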